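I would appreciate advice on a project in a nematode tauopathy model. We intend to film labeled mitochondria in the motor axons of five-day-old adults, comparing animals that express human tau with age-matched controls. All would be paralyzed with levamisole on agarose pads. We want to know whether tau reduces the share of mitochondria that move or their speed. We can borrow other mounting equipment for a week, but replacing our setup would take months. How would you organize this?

Spend the borrowed week finding out whether your paralytic changes your readouts. In posterior touch neurons of fourth-stage C. elegans larvae, 3 mM levamisole makes the moving fraction about twice what it is under drug-free membrane restraint, even in an identical mount.

Will it also disturb transport in your adult motor axons? My guess is that it will, though perhaps by a different amount. Does the drug itself slow anterograde movement? I think it does, although the slower travel in larval touch neurons on levamisole pads could come from the mounting. Measure both outcomes before committing months to new equipment.

1. Fix the levamisole dose and the time from exposure to imaging for both genotypes. Never combine treated and untreated recordings.

2. Borrow a microfluidic device that holds worms beneath a flexible polydimethylsiloxane (PDMS) membrane.

3. For each genotype, prepare three groups of about 15 five-day-old adults. Image one with levamisole and one without, in the same device at the same pressure. Image the third without drug under the gentlest restraint that works. Simply comparing drugged pads with an undrugged device would mix up drug and mount.

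4. Use the same axonal region and movement threshold everywhere. In each group, verify that body jitter stays below the threshold and that small, faint movers can be seen equally well.

5. Score coded movies blind. Divide the moving count by the total count for each animal, and report anterograde and retrograde speeds separately.

6. Compare the first two groups to assess the drug, and the two undrugged groups to assess restraint. If restraint shifts the readouts too, minimize pressure and present neither value as the natural baseline.

If fraction and speed both hold steady with levamisole, keep your pads with matched dosing. If the drug shifts either, run the tau comparison drug-free.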